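Light scattering tells vaccine developers whether their proteins have gathered into particles. Yet an antigen joined to a short self-assembling peptide can look unassembled and still provoke far more antibody than the antigen alone, possibly by assembling weakly in tissue. Insist on particles before testing in animals, and that candidate is lost.

Any entrance test modeled on familiar successes carries this risk. Its mistakes fall on one kind of candidate, which is gone before anyone can discover the error.

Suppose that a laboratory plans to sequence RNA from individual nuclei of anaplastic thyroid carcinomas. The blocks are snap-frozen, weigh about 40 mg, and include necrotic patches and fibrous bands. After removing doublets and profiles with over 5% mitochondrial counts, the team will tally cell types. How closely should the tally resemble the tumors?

Here too, a fixed limit decides what gets examined, so real members of an atypical class will go uncounted. Good vaccine candidates are expected to form particles, and good nuclei to be free of mitochondrial RNA. But tissue that was dying inside the patient can yield mitochondria-rich profiles with sound RNA, and these can include much of the cancer. The team could lose most of some samples, and should expect a tally that understates malignant cells and hides dying regions.

In necrotic tumors, it is better to discard only nuclei above about 50% mitochondrial counts, a working figure based on few patients. Cluster the rest, then examine the mitochondria-rich group for lineage markers, proliferation and chromosome gains or losses. Stain adjacent sections for cleaved caspase-3, a mark of cell death that nuclear isolation cannot have caused. Keep the populations that this evidence supports, and remove those with few genes and no identifiable lineage.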